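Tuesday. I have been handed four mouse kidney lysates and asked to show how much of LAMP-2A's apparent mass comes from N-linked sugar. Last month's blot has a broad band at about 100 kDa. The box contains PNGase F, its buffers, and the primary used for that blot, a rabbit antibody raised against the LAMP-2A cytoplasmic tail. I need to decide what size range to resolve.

Will my antibody still bind afterward? With GL2A7 I would expect a blank lane after PNGase F, though experience varies between labs and I would have to test it. But this primary recognizes the tail, which has no glycans for the enzyme to remove, so the ordinary prediction applies.

I will digest each lysate beside an identically treated enzyme-free aliquot and check LAMP-1 with C54H11 as the digestion control. At 0.11 kDa per mature residue, plus leftover O-glycans, I should look for a sharper band around 40-50 kDa.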